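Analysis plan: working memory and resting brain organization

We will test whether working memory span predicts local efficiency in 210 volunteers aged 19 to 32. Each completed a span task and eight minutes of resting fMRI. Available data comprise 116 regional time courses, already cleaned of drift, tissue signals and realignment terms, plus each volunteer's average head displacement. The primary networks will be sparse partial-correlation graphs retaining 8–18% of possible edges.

Before estimating networks, we will fit x = a + b·g + e for each time course x, where g is the global signal. Only the residuals will enter graphical lasso. That estimator alone largely escapes motion effects in denser graphs, but remains vulnerable at roughly 5–25% density. Supplying g as an additional node leaves those effects intact, whereas prior regression reduces them. Because support is limited and regression can distort between-person comparisons, we will also analyze unregressed data, comparing the two efficiency–displacement correlations at each density with a paired bootstrap.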